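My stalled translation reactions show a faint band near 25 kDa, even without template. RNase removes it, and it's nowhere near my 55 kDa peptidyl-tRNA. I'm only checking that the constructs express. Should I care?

No, not for an expression check. A band that appears without template isn't a product of your constructs, and this one is well clear of your 55 kDa peptidyl-tRNA. If you're labelling with 35S-methionine or fluorescent lysine tRNA, it is almost certainly charged tRNA, which runs at about that position and disappears with RNase. As long as the 55 kDa band is missing from the no-template lane, your constructs are expressing and you can carry on.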